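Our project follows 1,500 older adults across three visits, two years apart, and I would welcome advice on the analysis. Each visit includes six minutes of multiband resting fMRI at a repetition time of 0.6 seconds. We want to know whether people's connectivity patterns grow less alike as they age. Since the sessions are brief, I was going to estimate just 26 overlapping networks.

At that resolution, people may look dissimilar at every visit, probably because separate signals share one time course and create spurious connections. Run stochastic PROFUMO with 100 and 150 modes alongside your coarse fit. Broad networks persist while their subcomponents gain overlapping modes, so even brief sessions should yield sparser, far more consistent connectivity. Confirm that the additional modes survive in individuals: classic PROFUMO can discard all but around 40, and the newer version does not ensure success. Compare the same modes across visits, then repeat without the group prior, since shrinkage could mask divergence.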